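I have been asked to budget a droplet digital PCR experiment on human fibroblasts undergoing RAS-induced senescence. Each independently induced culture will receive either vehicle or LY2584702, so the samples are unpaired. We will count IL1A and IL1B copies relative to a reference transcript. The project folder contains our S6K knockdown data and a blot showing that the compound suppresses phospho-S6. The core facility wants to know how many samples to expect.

My budget depends mostly on the reduction I assume, and neither item in the folder supplies it. In this setting, depleting either S6K1 or S6K2 lowers cytokines with little change in phospho-S6, while LY2584702 suppresses phospho-S6 and lowers IL1A and IL1B only slightly. Counting droplets will not make that biological response any bigger.

First, I will look for numbers on this compound and these transcripts. Failing that, I will assume a 20% reduction, recording it as my judgment and allowing for no detectable change.

Second, I need a log scale. I will analyze log2 of the normalized copy number, so a fractional reduction r becomes δ = −log2(1 − r), or about 0.32 here.

Third, I will estimate the within-group standard deviation σ from independent pilot inductions. For 80% power at two-sided α = 0.025 per gene, each group needs about 19(σ/δ)² + 2 cultures. If σ were 0.5, that would be about 48. Expecting the transcripts to halve would have led me to book only seven.

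Fourth, I should ask whether we can split each induction between treatments. Splitting the pilot cultures will give me s, the standard deviation of the paired differences, and that design needs about 9.5(s/δ)² + 3 pairs. If neither design is affordable, our aim becomes excluding a large effect with a confidence interval.

Fifth, I will budget for combined S6K1/2 knockdown and 25 nM Torin1 as positive controls. LY2584702 will start at 2 µM, with both drugs refreshed every two days.

Finally, we must confirm that LY2584702 lowers phospho-S6, spares phospho-4EBP1 and preserves arrest. With working controls, I would believe a weak response, though it would not make S6K dispensable. My expectation rests on one compound in one fibroblast model, so I will revisit the booking after our pilot.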